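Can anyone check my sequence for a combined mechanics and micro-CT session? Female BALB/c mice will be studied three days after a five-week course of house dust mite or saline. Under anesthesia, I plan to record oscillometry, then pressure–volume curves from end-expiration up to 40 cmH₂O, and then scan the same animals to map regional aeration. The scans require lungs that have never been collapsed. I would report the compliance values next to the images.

Compliance values come from moving air into and out of a lung and relating volume to pressure, so each reflects the starting volume and inflation history of its maneuver. Early after mite exposure in female BALB/c mice, oscillometry gives nearly normal values and partial loops like yours give slightly low ones. Full-range loops give values about a third below control. Someone whose goal was to detect that deficit would go wrong by stopping at the smaller maneuvers, and should finish with the terminal full-range loop.

Your scans, however, need lungs that have never collapsed. The full-range loop begins with degassing, which collapses them completely, so it has no place before your imaging. Your chosen measurements are the right ones. Oscillometry addresses mechanics at normal breathing volumes, and partial loops can pick up modest changes after five weeks, particularly in curve shape.

Label the results "oscillometric compliance" and "partial-loop compliance," and include a shape comparison. If the groups look alike, say that those maneuvers detected no difference. Go ahead with oscillometry, partial loops and scanning, in that order.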